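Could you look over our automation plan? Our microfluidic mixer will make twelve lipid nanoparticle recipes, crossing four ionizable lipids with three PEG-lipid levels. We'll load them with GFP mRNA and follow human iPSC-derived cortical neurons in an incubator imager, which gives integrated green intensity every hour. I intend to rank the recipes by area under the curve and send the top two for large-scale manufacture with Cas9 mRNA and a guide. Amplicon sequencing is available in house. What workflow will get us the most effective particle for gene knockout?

Put an editing comparison ahead of the cut to two recipes. In cultured human neurons made from stem cells, one formulation can give several times the GFP signal of another and yet achieve less than half its editing. Hourly imaging describes GFP expression in fine detail, but your cut could still remove the recipe you most want.

Here is the workflow I would use.

1. Run the imager to establish that the particles deliver mRNA, and inspect the pictures for toxicity. Keep the weakly fluorescent recipes in the running along with the strong ones.
2. Remake the candidates with Cas9 mRNA and one chemically modified guide, identical throughout. A 1:1 ratio of mRNA to guide by mass is workable.
3. Give every recipe the same total RNA. For neurons, you can use 125 ng per 20,000 cells in 100 µL, in three wells per recipe. All twelve would take 36 wells.
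4. Harvest everything together at two weeks, recording how well the cells have survived. Insertions and deletions accumulate slowly in neurons and are still rising at day four, so harvesting then would understate the final level.
5. Sequence the target and rank the recipes by percentage editing, with survival listed alongside.
6. Before committing to manufacture, confirm the leader using newly mixed particles and another batch of neurons.

Nobody has established why the two rankings can disagree or how commonly they do. There is therefore no basis for correcting your curves mathematically, or for favouring faint recipes. If you later switch to another editor, repeat the comparison with that cargo.

Should the recipe with the largest GFP area also lead on editing, keep it. Otherwise, send the manufacturer the one that edits best with acceptable survival, wherever the imager placed it.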